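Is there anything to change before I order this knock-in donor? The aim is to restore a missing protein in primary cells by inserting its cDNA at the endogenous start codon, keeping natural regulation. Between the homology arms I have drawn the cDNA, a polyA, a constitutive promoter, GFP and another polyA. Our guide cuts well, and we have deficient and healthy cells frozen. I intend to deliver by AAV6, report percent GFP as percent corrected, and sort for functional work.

Yes, remove the internal promoter. It lets GFP shine even when the cDNA yields essentially no protein. It may suppress the native promoter, and an intervening polyA is no guarantee against that. The evidence is narrow, the mechanism is unproven, and such donors work at some loci, so test yours.

1. Build cDNA without its stop codon, then P2A, GFP, WPRE and polyA. Both proteins now come from one transcript. Use arms of about 850 bp and keep the AAV genome below about 4.7 kb.
2. Pilot in deficient cells, with healthy, unedited and donor-only controls.
3. Stain for the protein and compare its intensity with healthy cells.
4. Divide the background-corrected protein-positive fraction by the GFP-positive fraction. Trust GFP only if the ratio is near one.
5. If it is low, run junction PCR with one primer outside the arm. Frequent correct integration without protein calls for redesign.
6. Confirm function in bulk and sorted cells.

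A 2A reporter cannot select cells in which the gene is still silent.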